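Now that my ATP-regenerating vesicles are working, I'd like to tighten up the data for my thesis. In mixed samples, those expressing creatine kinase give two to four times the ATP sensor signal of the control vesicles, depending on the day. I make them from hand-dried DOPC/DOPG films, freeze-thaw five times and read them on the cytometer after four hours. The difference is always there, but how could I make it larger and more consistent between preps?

My best bet is uneven encapsulation. Freeze-thawed films give vesicles of mixed size and lamellarity, many of which express poorly and dilute your difference. Try emulsion transfer, starting with about 0.5 mM lipid in mineral oil, 200 mM sucrose inside and osmotically matched glucose outside. If you'd rather avoid oil, dry your lipids onto glass beads, desiccate for at least two hours and store single-use portions under argon. Keep hydration and thawing identical each time.

Next, the controls may simply have too much ATP left. Regeneration only shows once ATP is being used up, so read at one, two, four and six hours. If controls stay bright, lower the starting ATP as far as expression allows, or titrate in a drain such as a little apyrase. Check that your expression mix contains no creatine kinase, since standard PURE does.

The positives could also be hitting a ceiling, either by saturating the sensor or exhausting their creatine phosphate. Calibrate with vesicles containing known ATP concentrations at matching pH and magnesium. Saturation calls for a weaker-binding sensor, whereas a signal that peaks and falls calls for an earlier reading or more creatine phosphate.

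The quickest way to separate these is one time course with those standards, a membrane dye and a soluble reference dye in every vesicle. Gate on single, filled vesicles and divide sensor signal by reference signal, which may tighten the data by itself. A small, bright subpopulation points to encapsulation or expression, while two tight, close peaks point to ATP turnover or sensor range.

Run the populations separately too, because controls that brighten only after mixing suggest exchange or aggregation. Always mix after the last thaw. Despite its charge, ATP may leak from freeze-thawed vesicles and feed the controls. If they do brighten, try fresh films with about 30 mol% cholesterol to tighten lipid packing, or add apyrase outside to destroy escaped ATP, then repeat the comparison.

If expression remains erratic, encapsulate purified creatine kinase to see the best separation you can expect. For the thesis, report the ratio of medians from at least three independent preps, with each day's pair shown. A difference that appears every time is already a solid result.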